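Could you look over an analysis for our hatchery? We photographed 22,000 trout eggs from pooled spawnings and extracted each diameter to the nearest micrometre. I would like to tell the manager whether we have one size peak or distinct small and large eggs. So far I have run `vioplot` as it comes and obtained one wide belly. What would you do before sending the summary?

I would first challenge that belly. The function's default smoothing can hide two equally abundant egg types about 2.5 within-type standard deviations apart, and thousands of eggs are no safeguard.

Start with `diptest::dip.test(egg_diameter)`. Treat a small p-value as evidence of more than one peak, even though your figure disagrees. Next, view the diameters with `DataVisualizations::MDplot` and ggplot2's `geom_violin`, looking for a valley in the same place in both. These two steps matter most.

Then add a normal curve whose mean is your median and whose standard deviation is IQR/1.349. A flatter crown in your data hints at mixing but does not prove it. Check any feature against the quantiles and observed range, and disregard tiny wiggles.

Finally, generate samples of 22,000 from one group and from pairs 2 to 3 standard deviations apart, testing about 100 per setting. Include uneven proportions, because the rough thresholds apply to equal Gaussian groups. If your eggs show nothing, tell the manager which checks you used, that they found no evidence of multiple peaks, and what separation they could detect.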